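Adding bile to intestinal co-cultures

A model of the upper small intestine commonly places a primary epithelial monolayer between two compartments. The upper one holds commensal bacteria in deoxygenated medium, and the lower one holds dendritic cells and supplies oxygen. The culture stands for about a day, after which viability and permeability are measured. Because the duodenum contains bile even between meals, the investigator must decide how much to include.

Customarily, each ingredient must first prove harmless alone. That rule can discard a sound model, because bile under hypoxia and unchecked commensals can each destroy an epithelium that survives both together.

Instead, titrate the fully assembled culture with 0, 2, 4 and 8 mM bile salts (4:1 with phosphatidylcholine). Select the concentration closest to the fasting level, about 4 mM, at which cell death and leakage remain within replicate variation of hypoxic cultures lacking both bile and bacteria. Parallel single-ingredient cultures serve only for interpretation. The evidence is slender, so repeat the titration for each donor and community.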